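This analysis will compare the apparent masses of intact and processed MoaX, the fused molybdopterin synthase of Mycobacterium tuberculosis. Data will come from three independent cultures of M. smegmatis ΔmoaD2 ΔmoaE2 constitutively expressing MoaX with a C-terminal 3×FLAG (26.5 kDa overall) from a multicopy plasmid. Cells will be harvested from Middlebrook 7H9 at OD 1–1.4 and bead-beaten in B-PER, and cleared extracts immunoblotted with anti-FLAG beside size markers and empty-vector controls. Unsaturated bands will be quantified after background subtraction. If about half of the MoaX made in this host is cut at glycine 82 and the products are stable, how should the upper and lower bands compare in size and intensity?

Let's draw the protein with its MoaD part first, its MoaE part second and FLAG at the far end. Cutting at glycine 82 releases roughly 8.5–9 kDa of untagged MoaD, which we won't see, and leaves a tagged fragment of about 18 kDa. Each intact molecule and each visible fragment carries one 3×FLAG, so signal follows the number of molecules rather than their mass.

Could the tag disturb folding? It is small and lies well over a hundred residues along the chain from the cut. To change our prediction it would have to block processing or destabilise a product, and we have already assumed half cleavage and stable products. Whether the tagged enzyme is active is a separate question. The acidic tag may slow migration a little, but it is present on both species.

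Next we ask whether the extract represents the cells. B-PER was designed for easily lysed bacteria such as E. coli, and a waxy mycobacterial envelope resists mild detergent. Bead-beating supplies the missing disruption, and unbroken cells take both forms with them. Clearing would skew the ratio only if one form were substantially less soluble. Both are expected to be cytosolic proteins, and nothing here points to selective aggregation.

Finally, blotting assumes comparable transfer and retention. An 18 kDa fragment can pass through a membrane somewhat more readily than a 26.5 kDa protein, but both are within the routine range. With ordinary transfer conditions, particularly on a 0.2 μm membrane, we expect only a modest bias.

So we should see an upper band near 26.5 kDa and a lower band near 18 kDa, both perhaps running slightly high and both absent from the empty-vector lanes. Their intensities should be roughly equal, with the lower band contributing about half of the total FLAG signal.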